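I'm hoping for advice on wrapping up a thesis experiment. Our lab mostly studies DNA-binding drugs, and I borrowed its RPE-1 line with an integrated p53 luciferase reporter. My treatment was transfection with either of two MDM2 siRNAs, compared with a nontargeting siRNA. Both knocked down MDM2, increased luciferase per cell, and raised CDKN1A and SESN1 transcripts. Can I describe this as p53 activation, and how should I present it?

Yes, you can. Your labmates have reason to be more cautious, because intercalators that unsettle nucleosomes, doxorubicin among them, can induce this kind of reporter even when p53 is missing. At least one does the same to natural target genes, which makes agreement with qPCR inconclusive. They need matched cells without functional p53 and a comparator such as etoposide that breaks DNA without dislodging histones. Experience with this differs from lab to lab, so check it with those controls if you ever add one of their compounds.

Your treatment was an siRNA, which puts no intercalator into the chromatin. You removed the main negative regulator of p53, and the expected genes responded. Getting the same answer from two siRNAs also argues against an off-target effect.

Present the knockdown first. Then show luciferase per cell and each reference-normalized transcript relative to the nontargeting control, with the individual biological replicates visible. State that MDM2 depletion activated p53, and go ahead with the chapter using the design you have.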